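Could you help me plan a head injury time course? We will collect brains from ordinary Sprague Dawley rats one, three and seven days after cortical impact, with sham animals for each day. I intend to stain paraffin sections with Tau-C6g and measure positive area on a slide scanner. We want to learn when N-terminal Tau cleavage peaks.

A curve drawn straight from stained area could chart a fragment that does not exist. Tau-C6g targets human Tau cut at D13, yet it stains paraffin brain sections from wild-type mice, whose Tau reportedly has no such epitope. Rats need their own check, and shams cannot supply it, since injury could alter unrelated staining too.

1. Align rat and human Tau around D13. If rats lack the epitope, choose another assay now.
2. Otherwise, stain injured brain, a positive control and epitope-free brain together, ideally using injured Tau-knockout rat for the last. Include adjacent sections without primary antibody, and fix their background first.
3. Require blank epitope-free tissue. This matters most, as staining there disqualifies the readout.
4. Require that preadsorption with Caspase-6-digested recombinant Tau removes the test signal while undigested Tau leaves it.

Denaturing blots detect the recombinant digest, but their usefulness in brain is unestablished, so a missing band would not exclude cleavage.

Do the alignment this week, and book the scanner only once both it and the pilot support the stain.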